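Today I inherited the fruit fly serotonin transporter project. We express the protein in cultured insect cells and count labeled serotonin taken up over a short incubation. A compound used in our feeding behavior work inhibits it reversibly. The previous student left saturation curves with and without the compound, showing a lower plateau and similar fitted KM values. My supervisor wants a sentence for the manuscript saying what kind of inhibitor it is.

Inhibited uptake gives small signals, so its fitted KM can be uncertain by severalfold. A real decrease could be buried in these curves. If the fly protein's return step is its slowest, serotonin will pile it up facing inward, and a compound preferring that form will strengthen as substrate rises. Writing "noncompetitive" would imply a constant potency that nobody has tested.

I need complete inhibition curves, run in parallel, at about 0.05, 1 and 5 times KM. I'll stay within linear uptake and copy the preincubation used for the saturation curves. Then I'll calculate R = IC50(low)/IC50(high), with its confidence interval. Over this range, competitive inhibition predicts about 0.2, pure noncompetitive inhibition predicts 1, and uncompetitive inhibition predicts about 20. A ratio around 3, with an interval excluding 1, would suggest mixed inhibition with an uncompetitive lean.

Experience with such shifts is narrow, and the fly transporter may have a different slow step, so my measurements must decide. Meanwhile, the draft will say "apparently noncompetitive, although IC50 may fall severalfold at high serotonin."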